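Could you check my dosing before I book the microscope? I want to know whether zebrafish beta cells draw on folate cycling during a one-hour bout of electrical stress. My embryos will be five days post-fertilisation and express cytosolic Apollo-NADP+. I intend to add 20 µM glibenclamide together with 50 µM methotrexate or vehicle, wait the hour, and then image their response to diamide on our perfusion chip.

Methotrexate's effect on these traces depends on how long it has been present. With eight hours of stress, exposure for the last hour lowers the recovery plateau, while exposure throughout removes the drop. Your stress lasts only an hour, so adding both drugs together already gives final-hour exposure. Your dosing is fine.

Use 10 to 15 embryos per group, staggered so that each gets sixty minutes. Include unstressed groups and an unresponsive sensor variant, which should stay flat. Record anisotropy, r, for five minutes at baseline, five in 10 mM diamide and ten in washout.

Fit the phases separately and let recovery settle at its own level. Report r(20 min) − r(5 min) and the time to half of each fish's own recovery, since the plateau can move without a detectable change in half-time. Check absolute baselines and the depth and speed of the diamide drop across groups.

Adaptation may take longer than an hour, so apply your conclusion to this brief stress only. Go ahead and add the drugs together.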